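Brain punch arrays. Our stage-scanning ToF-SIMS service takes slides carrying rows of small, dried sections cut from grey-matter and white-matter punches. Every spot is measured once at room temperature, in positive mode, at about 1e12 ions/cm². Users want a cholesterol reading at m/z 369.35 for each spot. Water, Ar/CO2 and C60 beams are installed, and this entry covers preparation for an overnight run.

1. Load water clusters first, because their enhanced ionisation helps keep grey-matter spots visible.
2. Do not select Ar/CO2 for gentleness alone. Counts also depend on ejection and ionisation, and 40 keV C60 outyields 70 keV Ar/CO2 here despite breaking more molecules.
3. Compare counts / (dose × area) at equal dose on about five spare spots per tissue type, because C60's grey-matter sensitivity differs among labs.
4. Recheck nearly empty spots with water, since either other beam can miss their cholesterol.
5. Choose afresh when changing polarity, because rankings shift. Water wins in negative mode.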